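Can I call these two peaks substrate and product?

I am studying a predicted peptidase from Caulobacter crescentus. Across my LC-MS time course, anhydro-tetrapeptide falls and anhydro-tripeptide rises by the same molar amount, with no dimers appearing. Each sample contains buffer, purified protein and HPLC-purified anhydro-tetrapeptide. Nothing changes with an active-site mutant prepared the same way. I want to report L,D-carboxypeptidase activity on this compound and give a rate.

Anhydromuropeptides extracted from cells inherit their stems from the wall. That is why deleting a periplasmic L,D-transpeptidase can resemble deleting a cytoplasmic carboxypeptidase, and why such mutants need precursor measurements, wall profiles and an import block.

Your tubes, however, contain one purified substrate and no wall to supply tripeptide. The ordinary substrate-to-product reading is right, and your inactive variant ties the conversion to the protein. Report L,D-carboxypeptidase activity in vitro. For specific activity, divide the initial slope of tripeptide amount against time by the mass of enzyme added.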